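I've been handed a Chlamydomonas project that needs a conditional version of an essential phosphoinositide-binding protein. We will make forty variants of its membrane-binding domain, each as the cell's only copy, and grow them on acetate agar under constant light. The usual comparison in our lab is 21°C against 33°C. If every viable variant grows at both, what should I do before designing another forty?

Two endpoints would tell me about the interval between them only if the response ran in one direction. With an organism that acclimates, it needn't. A severe condition may set off adjustments that a moderate one leaves dormant, so a weak component can be worst off in the middle.

Algae rework their membranes in the heat, and my variants all concern membrane attachment. If the changes at 33°C happen to favour binding, I would label a conditional variant harmless and replace a set that already held a usable allele. I have no evidence that this happens in Chlamydomonas, so it is a possibility to test.

My reason for bothering is budding yeast Boi1. Full-length mutants, carried on centromeric plasmids, fail at 35°C yet grow at 37°C, conceivably because heat raises PI(4,5)P2 and offsets a weakened PH domain. That is just one gene in one background, but it shows that two degrees can hide a phenotype. Before going hotter or building anything, I'll spot dilutions of the existing variants beside the parent at 21°C, 27°C, 29°C, 31°C and 33°C, with matched light and temperatures measured at the plates. A hidden allele should appear as a dip in growth that the parent lacks. I'll retest any such variant and use the bottom of its dip as the restrictive temperature.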